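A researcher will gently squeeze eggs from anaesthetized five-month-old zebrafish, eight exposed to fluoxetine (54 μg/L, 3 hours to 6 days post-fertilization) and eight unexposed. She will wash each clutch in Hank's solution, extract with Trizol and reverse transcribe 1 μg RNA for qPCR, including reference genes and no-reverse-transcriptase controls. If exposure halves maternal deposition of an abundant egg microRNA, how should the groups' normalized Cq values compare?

Let's begin with the arithmetic. With efficient PCR, half as much template needs one extra cycle to reach threshold. For that to survive normalization, we need the RNA to come from eggs and the references to represent the same thing in both groups.

Could squeezing bring along RNA from the ovary or anal fin? We can't simply say that it cancels, because an equal background added to both groups compresses their ratio. If the background were a tenth of the control egg signal, we would measure 0.6 over 1.1, or about 0.87 cycles. To shrink the shift to about 0.4 cycles, the contaminant would have to supply as much microRNA as the control eggs themselves. Here we have a washed clutch of large, RNA-rich cells and a target abundant in them. A few stray cells from gentle squeezing should fall far short.

Next, does the denominator hold? Loading 1 μg removes differences in clutch size and yield, and the references correct for input and general reverse transcription differences. We would lose the effect if exposure halved the references along with the target. But nothing here suggests such a broad change in egg provisioning, and a selective fall in the references would show in their raw Cq values at equal input. Halving one microRNA barely changes total RNA, which is mostly ribosomal. Both groups also share the anaesthesia and extraction, and exposure ended months ago, so we have no evident reason for unequal recovery.

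We should therefore expect the exposed group's normalized Cq, calculated as target minus reference, to be about one cycle higher than the unexposed group's. That is a ΔΔCq of about +1 and a relative abundance of about 0.5. At 90% amplification efficiency, the shift would be about 1.1 cycles.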